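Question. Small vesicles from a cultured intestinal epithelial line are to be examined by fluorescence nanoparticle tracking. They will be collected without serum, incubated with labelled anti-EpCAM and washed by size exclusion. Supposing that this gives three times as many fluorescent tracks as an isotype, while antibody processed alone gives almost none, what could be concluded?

Model answer. Neither control brings the actual probe together with comparable material lacking the target. Unintended binding arises between a particular probe and a particular surface, so it can vanish when either is replaced or omitted.

The tracks therefore suggest that anti-EpCAM associates with vesicles, but not why. Counting them all as EpCAM-bearing could inflate a population or invent one.

In microparticle flow cytometry, antibodies can exceed both kinds of control when their antigen is absent. For this antibody and instrument that is a suspicion, which needs checking before EpCAM is reported. Prepare vesicles identically from cells confirmed to lack EpCAM, ideally including a knockout of this line. Use equal particle numbers and the same conjugate, concentration, column wash and camera settings. Specific staining should give a consistent excess over these vesicles, larger than the differences among negative preparations. Similar counts would mean that no specific staining had been detected.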